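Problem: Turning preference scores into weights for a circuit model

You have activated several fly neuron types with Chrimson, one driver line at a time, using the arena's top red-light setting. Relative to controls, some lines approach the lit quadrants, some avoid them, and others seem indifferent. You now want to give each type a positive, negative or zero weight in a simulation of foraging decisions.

Measure preference in dimmer light before assigning weights. Activation effects can fade or switch sign as intensity rises, so your model could inherit false zeros and reversed signs, however precise the scores.

Retest every line, including the indifferent ones, at 1, 5, 20 and 100 percent intensity. Run genetic controls at each, since their own light preference can shift. Calculate experimental minus control preference at each level, with multiplicity-corrected confidence intervals, and replicate the effects. Use zero only for effects that are negligible throughout. Where the sign changes, simulate both signs and report which predictions depend on the choice.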